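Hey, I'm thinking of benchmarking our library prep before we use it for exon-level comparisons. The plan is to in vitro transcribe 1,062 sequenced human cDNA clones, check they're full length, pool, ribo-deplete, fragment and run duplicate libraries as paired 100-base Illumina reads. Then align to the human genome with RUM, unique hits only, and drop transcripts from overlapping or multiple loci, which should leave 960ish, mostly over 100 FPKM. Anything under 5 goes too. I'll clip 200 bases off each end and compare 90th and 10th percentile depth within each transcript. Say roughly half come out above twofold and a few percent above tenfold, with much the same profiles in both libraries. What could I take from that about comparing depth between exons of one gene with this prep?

You could conclude that this workflow often produces twofold depth differences within a transcript, and occasionally tenfold ones, with no biology behind them. Raw depth between exons of one gene would be unreliable evidence of differential inclusion.

Each clone supplies one full-length sequence, so all its exons start at equal abundance, and clipping removes the expected dips at the ends. I did wonder about sampling and alignment. Assuming 20 million pairs, 100 FPKM gives roughly 400-fold depth, where chance would produce a percentile ratio of only about 1.1 to 1.2. Sampling also wouldn't put the same peaks in both libraries. Mapping losses would repeat, but paired 100-base reads place most exonic sequence uniquely, and you've removed the ambiguous loci. Leftover repeats might explain a few troughs, but hardly half the transcripts.

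That leaves sequence-dependent bias from steps such as depletion, priming and PCR. Because it is reproducible, replicates won't average it away. Comparing the same exon across identically prepared samples is much safer, since the bias should largely cancel.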